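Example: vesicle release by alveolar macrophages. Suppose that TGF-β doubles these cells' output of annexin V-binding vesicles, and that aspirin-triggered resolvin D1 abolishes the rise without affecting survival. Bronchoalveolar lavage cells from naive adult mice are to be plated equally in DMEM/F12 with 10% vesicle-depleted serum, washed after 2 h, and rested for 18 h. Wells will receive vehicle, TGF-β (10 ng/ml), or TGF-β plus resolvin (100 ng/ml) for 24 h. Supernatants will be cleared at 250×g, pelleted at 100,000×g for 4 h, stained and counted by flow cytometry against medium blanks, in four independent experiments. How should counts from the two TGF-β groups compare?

Lavage of a healthy, unchallenged mouse lung yields almost entirely alveolar macrophages, typically around 95% of the cells. They attach readily within 2 h, so washing enriches them further. Annexin V then labels the phosphatidylserine exposed on the vesicles they release, and the medium blanks show how much signal comes from serum and reagents.

Could lymphocytes such as B1 cells remain and contribute? They would have to be numerous to shift the count, and although B1 cells are plentiful in peritoneal and pleural washes, they are scarce in naive airways. Lymphocytes of all kinds make up only a few per cent before washing, so the response can reasonably be assigned to macrophages.

With equal plating and unchanged survival, the counts reflect output per cell. After blank subtraction, TGF-β alone should give about twice the vehicle count, while TGF-β plus resolvin should be close to vehicle. The resolvin-treated wells should therefore contain roughly half as many annexin V-binding vesicles as those given TGF-β alone.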